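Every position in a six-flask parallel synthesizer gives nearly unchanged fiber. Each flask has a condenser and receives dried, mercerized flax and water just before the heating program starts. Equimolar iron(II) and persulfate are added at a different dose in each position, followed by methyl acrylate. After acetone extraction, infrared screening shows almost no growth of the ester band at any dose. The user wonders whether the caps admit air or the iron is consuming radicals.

Suspect unswollen flax first. Its pores probably shut during drying, which would limit grafting at every initiator dose. Give three flasks 24 hours of gentle stirring in room-temperature water, and load the other three with dry fiber just before heating. React all six identically without changing the water, then compare extracted dry weights and ester bands. The improvement can be dramatic, though it needs confirming for flax. Leave the atmosphere and iron ratio alone meanwhile, since this chemistry can work well with equimolar iron in air under a condenser.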